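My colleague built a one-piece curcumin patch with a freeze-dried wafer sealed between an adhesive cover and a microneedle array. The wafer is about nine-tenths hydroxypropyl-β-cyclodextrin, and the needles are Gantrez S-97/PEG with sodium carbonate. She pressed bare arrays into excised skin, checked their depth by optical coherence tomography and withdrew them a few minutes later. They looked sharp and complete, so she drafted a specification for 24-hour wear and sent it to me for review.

Her scans establish insertion, but the specification also assumes that the needles will come out after a day under a dissolving wafer. Concentrated hydroxypropyl-β-cyclodextrin can make this hydrogel lose its tips in skin, and a bare array inserted briefly never meets that exposure. The evidence is sparse and concerns tablets, but her wafer supplies the same excipient and needs its own check.

I asked her to apply the assembled patch for all 24 hours, alongside a version made with glucose instead of cyclodextrin. She should then view each array and its skin site under a microscope before cleaning either. Anything lodged in a pore should be checked against the corresponding needle before she calls it curcumin. Each patch gets its own score, calculated as 100 × needles missing tips / needles originally present.

If both versions break, she should investigate cure, swelling and peeling. If only the cyclodextrin version breaks, she should replace the gel and keep the solubiliser. I suggested including citric-acid-crosslinked PVA/PVP arrays now, as they are the likelier partner for this wafer.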